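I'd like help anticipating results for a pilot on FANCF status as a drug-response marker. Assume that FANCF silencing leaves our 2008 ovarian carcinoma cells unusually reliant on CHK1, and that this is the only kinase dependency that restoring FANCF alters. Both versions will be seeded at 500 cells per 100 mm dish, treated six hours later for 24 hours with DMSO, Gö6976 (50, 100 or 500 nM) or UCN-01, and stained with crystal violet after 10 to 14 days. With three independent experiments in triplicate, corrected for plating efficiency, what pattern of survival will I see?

Let's start with what the cells need. Without FANCF, the Fanconi pathway handles stalled replication forks poorly, and we are assuming that CHK1 compensates. Gö6976 and UCN-01 both inhibit CHK1, so the silenced cells should carry more damage into mitosis and lose the ability to form colonies.

Could other targets obscure that? Gö6976 is best known as a PKC inhibitor, and UCN-01 also hits several kinases. However, we have stipulated that restoring FANCF changes only CHK1 dependence, so those effects should cost both lines similarly. They would hide the difference only by killing nearly everything, which is mainly a concern if the UCN-01 dose is high.

Could the exposure miss replication? After six hours the cells should be attached, and the next 24 hours cover roughly one cycle. A few slow starters may escape, but most should enter S phase with drug present, so we should retain a difference.

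We should therefore see lower survival in parental 2008 cells than in FANCF-restored cells, each normalised to its own DMSO control. With Gö6976, survival should fall with dose, more steeply in the parental line. The gap may be small at 50 nM and should be clearer at 100 to 500 nM, although the restored cells may also lose colonies at the top dose. UCN-01 should give the same ordering at a dose that inhibits CHK1 without overwhelming both lines. The pilot will tell us how large the gap is.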